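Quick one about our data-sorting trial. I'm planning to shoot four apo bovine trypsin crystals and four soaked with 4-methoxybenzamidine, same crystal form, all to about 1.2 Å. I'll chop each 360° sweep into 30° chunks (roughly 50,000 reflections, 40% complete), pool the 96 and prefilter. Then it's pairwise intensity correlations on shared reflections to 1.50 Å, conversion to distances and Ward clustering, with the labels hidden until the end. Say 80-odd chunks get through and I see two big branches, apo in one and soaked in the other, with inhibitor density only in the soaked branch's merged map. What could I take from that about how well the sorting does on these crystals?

A bound ligand changes intensities slightly throughout the diffraction pattern, so chunks in the same state should correlate a little better with each other than with the other state. Two chunks that are each 40% complete will typically share thousands of reflections to 1.50 Å. That gives precise correlations, especially as the cutoff is well inside your diffraction limit.

Chunks from one crystal do share its quirks, and Ward clustering always produces branches, so I would ask whether crystal identity alone could give your result. It could explain chunks grouping by parent crystal, but it would not explain all four soaked crystals landing together. There are 35 ways to divide eight crystals into two sets of four, and only one matches the treatments. With the labels hidden and inhibitor density appearing only in the expected branch, chance is a poor explanation.

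You could conclude that the sorting works well on these crystals. Intensity correlations from incomplete 30° chunks were enough to separate apo from inhibitor-soaked trypsin within one crystal form, and the branches merged into datasets showing the correct binding states. Report it as 80-odd of 96 chunks retained from eight crystals, give the number assigned correctly, and show the dendrogram coloured by treatment alongside both active-site maps. That would be a successful blind demonstration of the procedure.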